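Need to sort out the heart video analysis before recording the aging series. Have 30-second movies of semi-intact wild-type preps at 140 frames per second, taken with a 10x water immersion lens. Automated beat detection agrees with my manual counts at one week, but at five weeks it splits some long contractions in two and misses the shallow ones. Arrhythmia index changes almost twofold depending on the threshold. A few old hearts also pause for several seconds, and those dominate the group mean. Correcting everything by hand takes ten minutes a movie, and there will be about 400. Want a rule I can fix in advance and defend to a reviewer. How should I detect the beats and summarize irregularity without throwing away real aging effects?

Detect beats from the heart diameter trace, and score pauses separately from beat-to-beat irregularity. Motion signals register contraction and relaxation separately, which probably explains your split beats. Treat these settings as starting values:

- Track both walls at a fixed landmark and smooth over about five frames.
- Count contractions with a prominence above 15% of that heart's typical amplitude and three times the tracking noise. Require relaxation at least halfway back before accepting another beat, and flag incomplete relaxations.
- Summarize irregularity per fly as the median absolute deviation of heart period divided by the median period.
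- Define pauses as diastolic intervals over one second, and report the fraction of time paused and the proportion of flies affected. This preserves the rare events that the median ignores. Report systolic interval too.

Tune on about 20 hand-scored movies spanning the ages, then validate on 20 others, aiming for at least 95% sensitivity and precision at each age. Freeze the settings, and review only flagged stretches plus a random 10% of movies, blind to age. If old hearts fail validation, hand-mark a fixed ten-second M-mode window at every age, still scoring pauses over the full movie.

Compare flies with rank-based tests, keep the conventional arrhythmia index as a secondary measure, and show that the age effect holds at 10% and 20% thresholds. Consider recording for 60 seconds, since 30 samples long pauses poorly.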